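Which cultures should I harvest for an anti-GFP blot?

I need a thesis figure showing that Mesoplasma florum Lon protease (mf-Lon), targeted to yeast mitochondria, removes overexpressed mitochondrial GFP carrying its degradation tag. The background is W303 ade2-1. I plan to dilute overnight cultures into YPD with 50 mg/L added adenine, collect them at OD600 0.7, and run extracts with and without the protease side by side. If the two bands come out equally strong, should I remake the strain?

**Best answer**

Equal bands are what a working strain would give under that plan. W303 ade2-1 cannot make adenine, and in this background mf-Lon visibly depletes the overexpressed reporter only after adenine runs low. Change how you grow the cells.

1. Preculture your strain, the protease-free strain and an untagged GFP control with plenty of adenine.
2. Prepare 0.67% yeast nitrogen base without amino acids, 2% glucose, 19 mg/L adenine, 380 mg/L leucine, 76 mg/L of each other standard amino acid and 7.6 mg/L para-aminobenzoic acid. Include uracil if needed.
3. Inoculate and shake at 180 rpm and 30°C for 16–18 hours. Do not dilute back. This matters most, because fresh medium restores adenine.
4. Harvest all three together, inspect their fluorescence and load equal amounts of protein. Most cells with both tag and protease lose most of their GFP signal.
5. State in the legend that the cells were adenine-starved. If you also image them, expect accumulated pigment to glow in the mCherry channel.

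For a defined starting time, grow with 50 mg/L adenine to OD600 1.2–1.5, wash, and resuspend at about OD600 3 in minimal medium with 1% glucose and 0–2 mg/L adenine. The signal is lower after 2–3 hours. Collect both controls at each time, since untagged GFP gets brighter.

**Comment:** Why would a protease care about adenine? Would the protocol change depending on the reason?

**Reply:** How adenine controls the loss is unknown, and it isn't established that high adenine turns the enzyme off. The protocol rests on when this reporter disappears in your background, so it holds whatever the explanation. Keep the strain and blot the undiluted 16–18 hour cultures.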